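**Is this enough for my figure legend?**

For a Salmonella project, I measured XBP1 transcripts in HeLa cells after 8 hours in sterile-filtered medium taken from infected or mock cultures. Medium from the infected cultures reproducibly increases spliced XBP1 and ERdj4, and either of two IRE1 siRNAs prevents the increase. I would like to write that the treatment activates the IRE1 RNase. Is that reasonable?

**Best answer:** Spliced XBP1 appears when IRE1 cuts the message and RTCB seals it. Trouble can arise in infected cells, where RTCB may fall and a flat result can conceal active IRE1. Not every lab sees that, so check phosphorylation and RTCB if you later get flat splicing during direct infection.

Your cells received filtered medium and were never infected. They also make the spliced product, which shows that ligation works, and your knockdowns tie the increase to IRE1. The ordinary interpretation holds, so use the legend you proposed.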